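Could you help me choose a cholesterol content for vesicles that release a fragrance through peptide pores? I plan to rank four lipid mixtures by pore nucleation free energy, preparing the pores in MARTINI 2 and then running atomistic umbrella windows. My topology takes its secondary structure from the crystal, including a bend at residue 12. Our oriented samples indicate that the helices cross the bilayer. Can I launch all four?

Such free energies come from short atomistic runs that inherit their peptide shapes from the coarse-grained stage. A hinge at residue 12 can trap U shapes, adding tens of kJ/mol despite apparent convergence. That penalty varies between membranes and could distort your ranking.

Since your helices span the bilayer, assign every residue as helical in MARTINI 2, then leave the atomistic peptide unrestrained. Experience differs between labs, so count spanning and U-shaped peptides in each mixture, on both sides of backmapping, before choosing a formulation.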